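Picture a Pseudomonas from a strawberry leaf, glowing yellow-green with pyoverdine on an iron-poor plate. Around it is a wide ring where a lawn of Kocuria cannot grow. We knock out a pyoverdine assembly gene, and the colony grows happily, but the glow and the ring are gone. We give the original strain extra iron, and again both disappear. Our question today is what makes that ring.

You may feel that we have caught pyoverdine twice. But what does iron do? It turns off the very pathway we knocked out, so we have pressed one switch in two ways. Any antimicrobial that borrows that machinery, or waits for a pyoverdine signal, would go off too. Even restoring the gene would bring both back together.

So we ask the molecule itself. Purify it, confirm its purity by HPLC, and measure how much the colony makes. Apply doses around that amount to the same Kocuria lawn on the same agar, with iron-saturated pyoverdine and solvent alongside. If you get only a thin rim, you have not explained the wide ring.

Next, try to pull production and inhibition apart. Grow the strain in glucose minimal medium and in casamino acids, and compare extracts on one assay agar. Check whether any ringless mutants still make pyoverdine. Lots of pigment with no inhibition argues that pigment is not enough.

Siderophores often do starve competitors, and we don't know how often the genetics misleads. Name pyoverdine when realistic amounts recreate the ring and the activity purifies with it.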